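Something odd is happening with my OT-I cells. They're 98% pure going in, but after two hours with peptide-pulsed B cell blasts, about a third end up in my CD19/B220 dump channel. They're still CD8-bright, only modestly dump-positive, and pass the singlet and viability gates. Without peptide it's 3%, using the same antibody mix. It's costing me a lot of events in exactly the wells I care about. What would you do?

I'd take CD19 and B220 out of the dump. This looks like trogocytosis: OT-I cells pull membrane off the B cells they recognise, so you're probably discarding your best responders.

For existing files, gate CD8-bright cells and exclude only events as dump-bright as the blasts themselves. Check pulse width on the rescued cells, since lingering conjugates will be wider and brighter.

Next time, identify the OT-I cells by labelling them with CellTrace Violet, and exclude blasts with a second cytoplasmic dye. Avoid PKH and other membrane dyes, which also transfer. Harvest in cold buffer with 2 mM EDTA and pipette well to separate pairs. Cells positive for CD19 but lacking bright blast dye confirm transfer, and imaging can settle any remaining doubt.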